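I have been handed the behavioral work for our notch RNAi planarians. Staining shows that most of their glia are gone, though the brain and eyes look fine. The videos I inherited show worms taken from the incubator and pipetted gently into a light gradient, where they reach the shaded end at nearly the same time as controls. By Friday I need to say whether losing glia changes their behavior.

These videos only show rested worms, and glia may matter mainly after sustained neural activity. Tapping the dish is unlikely to supply that. I will record five-minute baselines, shake both groups for 20 minutes at 50 to 100 rpm with an LED lamp 25 to 30 centimeters overhead, and retest immediately. Controls should cope, while depleted worms may lag or never arrive. Scoring darker positions higher, I will subtract the controls' change from the knockdowns' change and look for a negative value. The evidence is limited, so I will repeat this with fresh animals.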